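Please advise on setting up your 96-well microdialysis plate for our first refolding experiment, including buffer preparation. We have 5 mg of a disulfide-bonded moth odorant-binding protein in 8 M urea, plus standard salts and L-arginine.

I would start with 28 conditions in duplicate, screening pH, arginine and redox ratio. You will also need DTT and a redox pair, ideally reduced and oxidised glutathione, since these proteins usually have three disulfides. Cysteine and cystine also work.

1. Reduce 1.5 mg of protein with 10 mM DTT at pH 8 for an hour at room temperature. Desalt into fresh buffered 8 M urea and adjust to 0.2 mg/mL.
2. Prepare 50 mM Tris, 150 mM NaCl at pH 7.5, 8.0, 8.5 and 9.0, each with 0, 0.2 or 0.5 M arginine. Adjust the pH cold, after adding arginine, because its free base is strongly alkaline.
3. That alkalinity may itself limit aggregation, so also add 50 mM arginine free base to 20 mM phosphate, 50 mM NaCl, pH 8. Leave half untitrated, recording its pH (about 10 to 10.5), and return half to pH 8 for comparison.
4. Split each buffer and add fresh reduced/oxidised glutathione at 5/0.5 or 1/1 mM.
5. Use a membrane cutoff near 3.5 kDa and check the plate instructions for wetting, pH and volume limits. Load about 100 µL per well, avoiding bubbles, with separate reservoirs for each condition.
6. Seal and dialyse at 4 °C for 24 to 48 hours, changing buffer three times, then dialyse into Tris/NaCl alone. Move the phosphate wells on at 24 hours, since prolonged high pH can damage proteins.
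7. Spin and compare supernatants by nonreducing SDS-PAGE, looking for one monomer band, usually running faster than the reduced control.

Confirm the best conditions by 1-NPN fluorescence binding at a common pH, since soluble protein can still be misfolded. If everything precipitates, halve the protein concentration and step through 4, 2 and 1 M urea.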